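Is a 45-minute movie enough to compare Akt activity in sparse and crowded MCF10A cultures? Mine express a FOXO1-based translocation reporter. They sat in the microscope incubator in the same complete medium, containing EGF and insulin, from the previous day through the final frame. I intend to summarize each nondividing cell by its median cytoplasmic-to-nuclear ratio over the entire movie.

Taking the median over all frames is standard, and its weakness appears when those frames immediately follow growth factor addition to starved cells. Export during roughly that first hour is partly independent of Akt.

Your cultures had been in unchanged complete medium since the day before, so there is no stimulation transient to wait out. Starting the camera does not start that clock. Use all 45 minutes as planned, summarize the cell medians by well, and compare sparse with crowded cultures across independent replicates.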